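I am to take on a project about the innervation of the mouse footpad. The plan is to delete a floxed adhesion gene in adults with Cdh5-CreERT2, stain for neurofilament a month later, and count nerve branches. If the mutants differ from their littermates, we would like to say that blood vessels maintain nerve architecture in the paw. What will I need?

Those nerve bundles have perineurial sheaths, and in back skin this driver recombines there as well as in endothelium. For the footpad, I'll induce tdTomato reporter mice on our schedule, stain thick sections for CD31 and neurofilament, and examine bundles of more than five fibers by confocal microscopy. If vessels are well labeled and there are no red, CD31-negative sheaths, I can set perineurial deletion aside as unlikely. If sheaths are labeled, I'll write "Cdh5-expressing cells" and test whether they express and lose our gene. If they do, I'll get a driver verified to spare them before crediting vessels.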